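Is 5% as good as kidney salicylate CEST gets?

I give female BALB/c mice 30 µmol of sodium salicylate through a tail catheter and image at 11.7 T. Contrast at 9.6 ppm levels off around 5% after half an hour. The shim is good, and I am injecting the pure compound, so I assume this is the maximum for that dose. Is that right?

Probably not. Try the same 30 µmol as fresh aspirin DL-lysine (100 µL, 300 mM), after confirming that your mice tolerate this high dose. Aspirin itself is CEST-silent, but esterases turn it into salicylate within minutes, and delivery seems to count for more than that brief delay. Injecting pure salicylate therefore sets no maximum. Expect a quicker climb to something like triple your contrast, still peaking at 30–40 minutes. The ratio rests on little evidence, so scan a few mice with each agent for a full hour.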